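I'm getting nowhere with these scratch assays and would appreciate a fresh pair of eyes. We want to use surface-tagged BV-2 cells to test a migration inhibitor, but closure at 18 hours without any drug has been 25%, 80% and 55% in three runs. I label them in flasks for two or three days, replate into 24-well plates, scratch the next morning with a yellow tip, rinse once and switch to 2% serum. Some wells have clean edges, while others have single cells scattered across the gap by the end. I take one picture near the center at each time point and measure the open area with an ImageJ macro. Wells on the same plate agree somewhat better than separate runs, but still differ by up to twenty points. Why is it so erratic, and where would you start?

My best bet is uneven starting density, compounded by BV-2 cells detaching and resettling in the gap. They adhere loosely and move individually, so open area is a noisy readout. Variable labeling time probably adds differences between runs, and imaging different spots adds differences between wells.

I'd start with one drug-free plate, comparing tagged and vehicle cells:

- Fix labeling at 48 hours and keep passage range and harvest density consistent. Try 150,000, 250,000 and 350,000 cells per well to find an even monolayer without piling.
- Coat with poly-D-lysine, scratch against a ruler and rinse gently two or three times to remove loose cells.
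- Mark the plate underside and photograph the same three positions per well, comparing each with its own starting image. Check the macro's outlines, since scattered cells can fool it.
- Try a 12 hour endpoint, because BV-2 cells keep dividing in 2% serum.

Look again one or two hours after scratching. Round cells already in the middle have almost certainly floated there, whereas migrating cells appear progressively from the edges. If only tagged wells misbehave, reduce the label dose.

If replicates still differ by more than about ten points, try removable culture inserts for a uniform gap, or switch to 8 µm Transwells, which suit individually migrating cells better.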